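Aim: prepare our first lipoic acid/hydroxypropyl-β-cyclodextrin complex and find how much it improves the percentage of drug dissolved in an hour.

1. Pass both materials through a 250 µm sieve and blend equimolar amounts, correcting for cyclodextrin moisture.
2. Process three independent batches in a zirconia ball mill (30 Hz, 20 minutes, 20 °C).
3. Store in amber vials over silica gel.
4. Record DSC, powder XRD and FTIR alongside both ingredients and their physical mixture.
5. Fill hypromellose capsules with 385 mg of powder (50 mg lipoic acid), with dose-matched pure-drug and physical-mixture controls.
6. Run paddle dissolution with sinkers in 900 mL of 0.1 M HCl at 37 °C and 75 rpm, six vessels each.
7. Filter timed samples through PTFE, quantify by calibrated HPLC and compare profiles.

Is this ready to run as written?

The quantities are consistent, since 50 mg of lipoic acid with one equivalent of a typical hydroxypropyl-β-cyclodextrin comes to roughly 385 mg. The full dose gives about 0.056 mg/mL, below the drug's expected solubility in acid, so even the control could approach complete dissolution. However, the timed samples would reveal that ceiling and any earlier advantage. Capsule opening delays apply to all three preparations, sinkers prevent floating, and amber vials with desiccant limit light and moisture exposure during storage.

The harshest part of the drug's journey is inside the mill. Racemic lipoic acid melts at about 60 °C, and the R form near 50 °C. Twenty uninterrupted minutes at 30 Hz can warm a poorly conducting zirconia jar substantially, with hotter spots at each impact, so a room or starting temperature of 20 °C says little about the powder. Heat and mechanical stress can open the strained disulfide ring, allowing neighbouring molecules to join into a poorly soluble polymer. The cyclodextrin dilutes the drug and may protect it once included, but the drug begins as separate crystals.

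The planned characterisation could miss this change. Polymerisation would remove the melting peak and crystalline reflections, just as complexation would, while routine FTIR is insensitive to disulfide rearrangement. Capsules filled by weight could then contain less than 50 mg of intact drug. Dissolution HPLC would report a low percentage without distinguishing drug that remained undissolved from drug already lost, understating the benefit of complexation.

I would make two changes before running it. First, mill in short bursts with cooling pauses, checking that the powder stays below roughly 30 °C. Second, assay each milled batch for intact lipoic acid by HPLC against the physical mixture, using a cool, nonreducing extraction, and fill capsules only if recovery is close to complete. I am fairly confident that polymerisation is a credible risk, though unsure how much would occur in this mill.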